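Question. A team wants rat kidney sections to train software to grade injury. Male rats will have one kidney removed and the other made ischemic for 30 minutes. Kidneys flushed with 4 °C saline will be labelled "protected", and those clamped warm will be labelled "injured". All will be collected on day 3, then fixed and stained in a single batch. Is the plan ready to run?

Model answer. Software can learn staining differences instead of biology, but processing everything together deals with that.

The weakness is that the labels come from the intention behind a treatment, and that treatment strips away a tissue's natural fluid. Where the stand-in lacks what stressed cells need, an intended safeguard can become a second insult. Here the stand-in is unbuffered sodium chloride, arriving as ion pumps fail, and probably causing swelling. The "protected" sections could be the more necrotic, and the software would learn its scale backwards.

The plan is not ready. Thirty minutes of warm clamping is mild, and recovery is under way by day 3, whereas a cold saline flush can cause greater injury that persists through day 5. Cooling's benefit depends on the fluid. Because laboratories report differing results, the team should check the ranking in a pilot with creatinine and blinded necrosis scores. They should use shams as the uninjured class, use preservation solution at 4 °C if they want a less damaging flush, and label every section by its observed score. Even the preservation group cannot be assumed to beat no flush.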